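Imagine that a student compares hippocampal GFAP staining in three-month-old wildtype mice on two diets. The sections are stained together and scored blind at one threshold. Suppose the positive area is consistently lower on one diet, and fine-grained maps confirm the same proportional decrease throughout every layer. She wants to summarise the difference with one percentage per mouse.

1. When can one percentage mislead?

It misleads when parts of a region change in opposite directions. With abundant amyloid plaques, overall GFAP coverage can decline while large clusters increase. Labs disagree on that pattern, so check for it when studying such mice.

2. Could that be happening here?

No. Her maps confirm a uniform decrease, leaving no local rise for the average to conceal.

3. What should she report?

She should compare total coverage between diets, using one value per mouse, and report a reduction in GFAP-positive area.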